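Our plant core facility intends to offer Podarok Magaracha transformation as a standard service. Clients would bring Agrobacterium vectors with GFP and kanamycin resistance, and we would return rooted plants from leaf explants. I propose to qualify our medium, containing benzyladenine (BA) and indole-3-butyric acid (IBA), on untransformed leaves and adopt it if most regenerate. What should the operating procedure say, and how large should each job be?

Write indole-3-acetic acid (IAA) into the procedure in place of IBA, and qualify media on inoculated explants under selection. Your proposed check would approve a medium that cannot fill orders. With BA and IBA, this cultivar regenerates well when untransformed, but after inoculation and kanamycin selection it delivers GFP-positive callus without transgenic plants. Raising IBA makes no difference to that outcome, whereas IAA gives occasional transgenic shoots.

Specify modified Murashige and Skoog medium with 2.5 mg/L BA and 0.4 mg/L IAA, from preculture through shoot formation. When co-cultivation ends, add kanamycin at 50 mg/L and timentin at 150 mg/L. Have staff elongate fluorescent shoots on their explants in the dark before rooting.

Allow hundreds of explants per job. A few percent at most will bear a fluorescent shoot, and the majority of those will not elongate, so log shoots and confirmed plants separately.

IAA's advantage isn't established for other cultivars clients may request. Launch with Podarok Magaracha on IAA, and define the deliverable as confirmed plants.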